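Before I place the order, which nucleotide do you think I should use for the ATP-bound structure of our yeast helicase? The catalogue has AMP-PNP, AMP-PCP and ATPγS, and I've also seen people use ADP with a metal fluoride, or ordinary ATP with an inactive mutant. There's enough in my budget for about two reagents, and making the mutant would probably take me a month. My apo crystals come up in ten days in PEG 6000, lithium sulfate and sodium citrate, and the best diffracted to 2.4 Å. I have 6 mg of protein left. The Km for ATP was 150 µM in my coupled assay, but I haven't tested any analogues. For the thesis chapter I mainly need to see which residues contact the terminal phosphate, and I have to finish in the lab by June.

I would buy AMP-PNP and ADP. AMP-PNP is the usual first choice for a helicase and has a real terminal phosphate to model. ADP gives you two more chances, as the beryllium fluoride complex mimics bound ATP and the aluminium fluoride complex mimics the transition state. Both often bind more tightly, and you can probably borrow the salts, though beryllium is highly toxic and needs approved handling. AMP-PCP often binds less well, ATPγS may hydrolyse over ten days, and the mutant costs a month and may still turn over.

Your crystallisation condition could defeat any of them, however. Sulfate competes for the phosphate-binding loop, and citrate chelates the magnesium you need, as well as aluminium. Look for sulfate in the P-loop of your apo map. Then try replacing lithium sulfate with lithium acetate or chloride, and citrate with MES or acetate at a similar pH. Aim for pH 6 or above if possible, because AMP-PNP breaks down in acid.

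Before using much protein, spend an afternoon on thermal shifts with each nucleotide and magnesium, with and without sulfate and citrate. This avoids your coupled assay, which would consume ADP if it uses pyruvate kinase. Include a short DNA or RNA if you have one, since many helicases only close around the terminal phosphate with nucleic acid bound.

Start with 5 mM AMP-PNP and 10 mM magnesium chloride, or 2 mM ADP, 5 mM magnesium chloride, 10 mM sodium fluoride and 2 mM beryllium or aluminium salt. Keep AMP-PNP as neutral frozen aliquots. Step any spare crystals into the new solution and soak for an hour and overnight, keeping everything in the cryoprotectant. In parallel, put about 2 mg into cocrystallisation with apo microseeds. At 10 mg/mL and 200 nL per drop, a 96-well screen takes only about 0.2 mg.

If the first round gives only empty sites or ADP, rescreen with nucleic acid and start the Walker B glutamate to glutamine mutant while there is still time.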